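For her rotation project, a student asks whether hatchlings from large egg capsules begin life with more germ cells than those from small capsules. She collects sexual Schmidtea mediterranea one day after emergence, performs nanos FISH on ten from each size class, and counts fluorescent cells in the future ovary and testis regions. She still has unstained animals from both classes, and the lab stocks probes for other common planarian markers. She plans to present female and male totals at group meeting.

**Question 1. Which of her totals can she present as germ cell numbers?**

She can present only the male ones. Dorsolateral nanos cells essentially all express piwi-1, a marker of germ cells and neoblasts. In the anteroventral ovary region, about three out of five lack it and are probably somatic, making her female totals around 2.5 times too large. Recounting would not help, since these cells truly express nanos.

**Question 2. How should she process the remaining animals?**

Above all, she should require nanos and piwi-1 in the same cell. She labels them with different fluorophores, adds DAPI and collects confocal stacks. She next confirms that piwi-1 is visible in neoblasts at the scoring depth and in nearly every nanos cell of the testis region. If it is not, she should suspect her stain before excluding anything.

Ignoring the eyes, she scores each region separately and reads one channel at a time. A germ cell needs both signals around its nucleus within a single section, as flattened images can borrow signal from an adjacent neoblast. She presents double positives per hatchling and keeps a separate tally of cells with only nanos.

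A klf4l probe can subdivide her germ cells but cannot define them. It catches almost all male cells and misses over two fifths of female ones.

**Question 3. Suppose an animal in her first batch had 45 anteroventral and 20 dorsolateral nanos cells. What can she salvage?**

She multiplies each count by the regional fraction expressing piwi-1. The defaults give 45 × 0.4 = 18 female and 20 × 1.0 = 20 male germ cells, both to be labeled estimates. Those defaults are not widely confirmed and apply only to day-old sexual animals of this species. It is better to measure the fractions in her spare hatchlings from each capsule class, with uncertainty calculated across animals.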